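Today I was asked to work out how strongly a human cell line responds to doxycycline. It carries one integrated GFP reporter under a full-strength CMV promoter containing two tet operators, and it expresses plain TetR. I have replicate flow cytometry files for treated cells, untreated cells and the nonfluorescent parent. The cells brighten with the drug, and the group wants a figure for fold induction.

Do I need another control line? I would if I were crediting a fused activation domain with drug-sensitive signal, because TetR alone can drive a minimal-promoter reporter in *P. berghei*, and only the excess over it would count. These cells have no fused domain. TetR is simply blocking a strong promoter until doxycycline releases it, so I have no credit to divide. I will calculate (treated − parent) / (untreated − parent) from the mean fluorescence in each replicate, check that the denominator is clearly above zero, and report the average and spread.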